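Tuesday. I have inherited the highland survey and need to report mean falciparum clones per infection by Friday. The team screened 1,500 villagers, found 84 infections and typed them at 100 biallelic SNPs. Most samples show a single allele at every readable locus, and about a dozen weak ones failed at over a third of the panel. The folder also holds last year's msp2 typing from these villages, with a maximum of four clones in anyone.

I will use THE REAL McCOIL's categorical method. My sample size is 84 infections, comfortably above the default 20 required per locus.

I am tempted to set maxCOI to 20 and trust homozygous samples to stay at one. They may not. At low transmission, a generous cap occasionally lets single-clone samples receive estimates in the teens, especially those with many missing or minor-allele calls. A few would noticeably inflate my mean.

The msp2 results support maxCOI = 4, so I will use that, with M0 = 2. I will tabulate each sample's missing, heterozygous and homozygous minor-allele fractions. For an estimate of m clones, observed heterozygosity should resemble the average of 1 − p^m − (1 − p)^m over called loci, where p is allele frequency.

The evidence comes from simulations with known maxima, and the cause is unsettled. I will therefore rerun with caps of 8 and 20 and different starting values, comparing every sample, including those called single-clone. Jumps without heterozygosity are artifacts. If samples at four have heterozygosity supporting more clones, I will raise the cap.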